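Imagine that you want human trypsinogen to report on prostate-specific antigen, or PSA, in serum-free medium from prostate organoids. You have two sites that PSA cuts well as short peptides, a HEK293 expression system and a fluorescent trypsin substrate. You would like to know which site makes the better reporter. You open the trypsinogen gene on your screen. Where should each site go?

Keep the whole acidic propeptide, and insert the site between it and mature trypsin, so that PSA exposes the exact mature N-terminus. You will be tempted to replace the propeptide instead. If you do, expect less protein and perhaps a quarter of the activity, and you may blame a perfectly good site. The evidence is narrow, so build both versions and compare yield and activity per milligram separately before rejecting either site. And remember that enterokinase can still activate your reporter, so your samples must be free of it.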